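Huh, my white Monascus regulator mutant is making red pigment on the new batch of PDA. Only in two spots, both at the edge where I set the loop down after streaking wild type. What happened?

You almost certainly carried over some wild type on the loop. Two red spots exactly where it touched are what a few stray spores or hyphal fragments would produce. If the new PDA had restored pigment production, you'd expect colour across the mutant's growth, and reversion would be very unlikely to strike just those two places.

The only other explanation worth considering is that pigment from the deposited material has stained the agar or the neighbouring mutant. That would stay the same size or fade as it diffuses, whereas live wild type will expand as a red patch or sector.

To settle it, pick from a red spot and from white growth far away, and streak each on its own plate of the new PDA. Add a plate of mutant from the freezer stock, and give them five to seven days at about 30 °C. Carryover will give red colonies, probably mixed with white ones, from the spot, while the other two plates stay white. If you need proof, run your genotyping PCR on a purified red colony, which should show the intact regulator. Only if the freezer stock also turns red would I compare the old and new PDA side by side and recheck that stock's genotype.

For further work, restart from the freezer and avoid making stocks or inoculum from this plate, since even the white areas may now carry wild type spores. If it's your only copy, take the most distant white growth through two rounds of single colony isolation and confirm it by PCR. Anything else you streaked after the wild type that day deserves a look too.

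Next time, handle the mutant first, use a fresh disposable loop for each strain, and keep them on separate plates. If you use a wire loop, flame its whole length and rest it in a rack.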